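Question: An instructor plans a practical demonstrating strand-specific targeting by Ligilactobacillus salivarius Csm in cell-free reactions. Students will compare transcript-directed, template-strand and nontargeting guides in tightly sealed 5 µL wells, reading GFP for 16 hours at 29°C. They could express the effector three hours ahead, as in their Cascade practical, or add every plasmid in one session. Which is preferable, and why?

Model answer: Evaporation is the usual concern with such small volumes, but the wells are sealed.

The first option assumes that an optimisation belongs to the assay, whichever enzyme is used. Yet preincubation changes the whole reaction, and enzymes that give the same readout needn't respond alike.

It is known from experience, without an established mechanism, that pre-expression enhances Cascade repression but can extinguish that of these Csm complexes. All three guides would then give similar fluorescence, and the class would see no sign that strand matters.

The single session is preferable. Students should combine all plasmids with the mix at once, including 1 nM effector and 0.5 nM reporter, and read without delay. The template-strand value should remain near the nontargeting one. Because sparse evidence suggests that late sites can fail even when Csm is active, the instructor should supply several guides complementary to early parts of the transcript.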